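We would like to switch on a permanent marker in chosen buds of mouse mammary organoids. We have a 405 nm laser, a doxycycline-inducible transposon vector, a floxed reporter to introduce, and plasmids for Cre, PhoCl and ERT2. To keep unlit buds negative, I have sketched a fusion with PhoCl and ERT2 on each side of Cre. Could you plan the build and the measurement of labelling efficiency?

Only some illuminated PhoCl molecules actually come apart. If that fraction is p, an enzyme held through two independent sites is freed at p², so a third would become a ninth. This is a plausible, unproven reason why the fusion you sketched can turn red in stable cells yet leave the reporter off.

The decisive change is to build Cre-PhoCl-ERT2-linker-ERT2. Keep Cre full length with its N-terminus free, and use a glycine-serine linker of about seven residues. A lone ERT2 leaks heavily, whereas the pair holds better and still departs with one cleavage.

Sort low and high expressers by induced green fluorescence before introducing the reporter, so that sorting cannot trip it. Titrate a 24-hour doxycycline pulse from around 50 nM, favouring low expression because extra protein raises dark labelling. Wash out and promptly give three 30-second exposures at 0.5 mW/mm², four hours apart.

After five to six days, score untreated, light-only, doxycycline-only and doubly treated organoids. Maximise (doubly treated − untreated)/(doxycycline-only − untreated) while keeping enough labelled cells. These settings rest on limited evidence, so let your own controls decide.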